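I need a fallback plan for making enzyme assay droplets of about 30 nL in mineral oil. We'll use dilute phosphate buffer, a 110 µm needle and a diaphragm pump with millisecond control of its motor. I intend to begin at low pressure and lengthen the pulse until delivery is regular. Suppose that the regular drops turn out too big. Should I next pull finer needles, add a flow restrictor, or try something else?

Before changing hardware, consider that your method asks a slowly rising input to trigger an all-or-nothing start. Near such a trigger point, slight variations separate a shot from a dud. Extending the input cures the duds, but it also increases the amount delivered, so the apparent lower limit may belong to the setting.

In your injector, pressure probably takes much of a short pulse to exceed the capillary resistance at the tip. Low settings tend to become regular only at around 45–50 nL, so you could reject a perfectly adequate needle. A steady-flow calculation may seem to demand a restrictor, but it can greatly overestimate what a brief pulse delivers.

Turn the pressure all the way up and cut the pulse to 10 ms. With a bare needle of this size, that is the route to the smallest repeatable drops, roughly 25 nL. Size several from photographs, then move in 1–2 ms steps to find where delivery is stable and nearest your target. Avoid long pulses at this pressure, since instability can appear by about 25 ms. Confirm your choice with new drops, allowing for about 15% scatter.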